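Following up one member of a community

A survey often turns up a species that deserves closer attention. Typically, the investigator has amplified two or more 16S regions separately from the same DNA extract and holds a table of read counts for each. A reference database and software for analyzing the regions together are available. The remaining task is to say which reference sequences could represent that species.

It is tempting to assume that each added region only eliminates candidates. A mixture model such as SMURF, however, fits read counts, expecting a reference to contribute equally wherever it amplifies. When PCR favors a species in one region, the model may assign the surplus to references predicted to amplify only there. Sequencing errors attract further close relatives. Average resolution improves, yet a substantial minority of species may be better resolved by one region. That share is poorly established, so test the taxon at hand.

Reconstruct the entire community jointly and from each region separately, holding the settings constant. In each result, collect all groups of indistinguishable references assigned to the species. Share each group's frequency equally among its members, then normalize within the species to obtain proportions p. Calculate

ambiguity = exp(−Σ p ln p).

This is the effective number of candidates. Report it for every run and adopt the least ambiguous list provisionally. Because the narrowest list can be wrong, check it against the remaining regions and, ideally, an isolate's full-length Sanger sequence.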